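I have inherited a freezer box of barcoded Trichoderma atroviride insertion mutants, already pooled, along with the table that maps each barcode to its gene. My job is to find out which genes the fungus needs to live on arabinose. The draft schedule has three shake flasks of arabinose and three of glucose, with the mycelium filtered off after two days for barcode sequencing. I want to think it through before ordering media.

The DNA would come from mycelium, and that worries me. Hyphae fuse and never separate into cells that remix, so lucky germlings may dominate a flask. That explanation is unproven, but I should expect replicate correlations near 0.1, against roughly 0.6 if I grow on agar and collect new conidia.

I will therefore revive the pool on supplemented rich agar and divide its fresh conidia among a starting reference, 1% arabinose minimal plates, and 1% glucose minimal plates. After about 84 hours at 28 °C, I will harvest and mix each replicate's new spores for extraction.

Each barcode gets log2(final relative abundance / reference relative abundance), averaged by gene. A hit needs fitness below −1.5 and fitness divided by standard error below −3, against both the reference and glucose. The glucose comparison removes mutants that simply sporulate badly everywhere.

The evidence for plates is narrow, so I will first check that arabinose supports sporulation, that pilot replicates agree, and that known arabinose pathway mutants drop out.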